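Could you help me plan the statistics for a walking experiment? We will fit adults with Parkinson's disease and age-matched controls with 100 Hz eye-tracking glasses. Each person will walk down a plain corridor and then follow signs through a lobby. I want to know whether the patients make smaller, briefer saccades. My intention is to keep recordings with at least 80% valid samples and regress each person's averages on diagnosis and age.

Keep that regression, but find out whether the glasses track both groups equally well. Everyone could clear 80% while patients consistently lose more samples.

Small imbalances matter in children with and without ADHD doing a virtual reality search with a 90 Hz headset. There, a significant saccade difference can become inconclusive after adjustment, even when most recordings lose around 1% or less and the worst about a tenth. Whether walking adults in glasses show the same sensitivity is an open question, so I would build in these steps.

1. For each person, calculate loss as 100 × invalid samples ÷ total samples, before filling any gaps. Do this separately for the corridor and lobby.

2. Plot loss by diagnosis within each task. Look at the overlap between groups, and at how long gaps last and when they occur.

3. Where amounts and patterns are similar, use your original model.

4. Where loss differs, fit both outcome ~ diagnosis + age and outcome ~ diagnosis + age + loss, keeping loss continuous. Do so for duration and amplitude. Include loss even if Parkinson's symptoms produce it, because those gaps could distort measurements too.

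5. Tabulate both diagnosis estimates with their confidence intervals. Present the adjusted one as a sensitivity analysis, as the two have never been compared for accuracy. Retain it when the loss coefficient is nonsignificant, since the diagnosis effect can still become inconclusive.

6. If estimate and interval barely change, write that the difference survives adjustment for overall loss, a measure that ignores when gaps happen.

7. If the estimate falls substantially or becomes inconclusive, don't conclude that it was false, because adjustment can also remove part of a real disease effect. In that case, or if patients and controls do not overlap in loss, write: "This analysis cannot separate the group difference from tracking quality."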